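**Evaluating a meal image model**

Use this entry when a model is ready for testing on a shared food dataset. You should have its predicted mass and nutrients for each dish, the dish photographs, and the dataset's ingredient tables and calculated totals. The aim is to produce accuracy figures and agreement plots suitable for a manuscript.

The usual practice is to score directly against the published totals. However, gross weight errors in fewer than one dish per hundred can inflate mean absolute error (MAE) and widen agreement limits as much as tenfold.

1. Before viewing predictions, summarize each target's quartiles, standard deviation and extremes by split. This exposes impossible servings.
2. Check ingredient weights against normal portions and stated totals, because plausible totals can mask corrupt components.
3. Review flagged photographs, keeping real large portions. Repair only independently evidenced mistakes and recalculate all totals, since one weight feeds several nutrients. Exclude irreparable records and log everything so others can follow it.
4. Score both label versions with unchanged predictions to isolate the labels' effect. Using d = prediction − reference, compute MAE = mean(|d|), 100 × MAE / that version's reference mean, and limits of mean(d) ± 1.96 × SD(d).
5. Investigate isolated Bland–Altman points, but never delete on residual size alone, as some dishes are simply hard.
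6. Publish both versions with change and exclusion counts. The original gives comparability, and the corrected better reflects accuracy. One suffices if nothing was wrong.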